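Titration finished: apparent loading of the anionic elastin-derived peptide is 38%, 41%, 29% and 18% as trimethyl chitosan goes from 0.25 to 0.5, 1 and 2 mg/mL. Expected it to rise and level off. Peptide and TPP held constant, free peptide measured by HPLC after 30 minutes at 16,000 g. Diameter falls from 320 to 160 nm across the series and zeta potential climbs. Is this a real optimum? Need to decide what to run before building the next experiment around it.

I wouldn't treat it as an optimum yet. The likeliest explanation is incomplete pelleting. Halving the diameter slows sedimentation about fourfold, and extra polymer raises viscosity, so loaded particles stay in the supernatant and their peptide gets counted as free.

Repeat 0.5 and 2 mg/mL in triplicate and split each preparation. Give one portion your usual spin and another about 100,000 g for an hour. Without an ultracentrifuge, use a 30 to 100 kDa centrifugal filter, checking recovery with peptide alone. For a quick first look, put your usual supernatants in the DLS: particles with a count rate well above a polymer-only control mean the spin is missing them.

If loading at 2 mg/mL rises with better separation, repeat the series that way. If only filtration raises it, the peptide may be bound to soluble chitosan, which is plausible because fixed TPP leaves the polymer progressively less crosslinked. In that case, or if the decline persists, repeat at a constant chitosan to TPP ratio, using the one from your 0.5 mg/mL sample. Also assay dissociated pellets, aiming for 90 to 110% total recovery.

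If recovery varies with polymer level, inject a standard with and without chitosan, each followed by a blank. Acidic peptides can partly stay in the HPLC, and leftover polycation might reduce that loss. If areas or carryover differ, try spiking standards and separated supernatants equally with enough chitosan to level the response, provided they stay clear.

If you must proceed now, 0.5 mg/mL is a reasonable working condition, though 38% and 41% may be indistinguishable.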